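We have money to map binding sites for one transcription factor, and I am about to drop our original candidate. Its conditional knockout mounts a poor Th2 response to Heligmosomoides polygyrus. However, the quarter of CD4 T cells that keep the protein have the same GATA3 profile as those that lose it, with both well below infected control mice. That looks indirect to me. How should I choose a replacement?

The telling detail is that cells which keep the protein also fall below your control mice. They have the gene, yet something stops them. The likely cause is too little IL-4 from their deleted neighbours, although that is unproven. Without an inducing signal, competent and defective cells look alike, so your candidate may still act intrinsically.

Before replacing it, test it where the response works.

1. Rebuild irradiated CD45.1 mice with a 1:1 mixture of CD45.1/CD45.2 control and CD45.2 knockout marrow. Your 75% deletion then leaves 1 − 0.5 × 0.75, or about 60%, of donor T cells gene-sufficient. Make control-only chimeras too.
2. Allow at least eight weeks before infection.
3. Gate live single CD4+ cells by donor, excluding the host. Stain for the factor so that undeleted cells do not dilute the mutant result.
4. Compare GATA3+ IL-4+ frequencies, paired by mouse.

Keep the candidate if mutant cells fail while their control neighbours respond robustly. Consider a replacement if both respond normally. If both remain weak, repeat with less mutant marrow before spending the money.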